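When a signal needs more than the activity being sought, real activity can go unreported. In flies, a fluorescent reporter of DNA recombination must also be expressed to be seen. Some cells stay dark, possibly because they silence the surrounding gene, so counting bright cells could underestimate recombination.

Likewise, cultured kidney cells must both make and shed the injury marker KIM-1 before it can be measured in their medium. Some compounds kill the cells without raising it, and so pass as harmless.

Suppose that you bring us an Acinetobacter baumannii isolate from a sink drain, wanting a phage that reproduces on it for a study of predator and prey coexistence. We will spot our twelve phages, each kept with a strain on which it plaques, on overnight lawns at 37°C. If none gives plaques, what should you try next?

A plaque, like the glow or the shed marker, demands something extra: reproduction must visibly open a lawn. Abandoning the collection could therefore cost you a suitable phage. In A. baumannii, phages that leave no mark, or only clearing, can replicate in broth, although nobody knows why.

Ask us for liquid passage, since growth curves can miss these phages too. We start triplicate cultures at about 10^4 PFU/ml, grow them for three days with daily 1:100 transfers, and titre filtrates on each phage's plaquing strain. Known-host, phage-only and bacteria-only controls run alongside. Provided those behave, choose a phage that stays detectable and well above carryover.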